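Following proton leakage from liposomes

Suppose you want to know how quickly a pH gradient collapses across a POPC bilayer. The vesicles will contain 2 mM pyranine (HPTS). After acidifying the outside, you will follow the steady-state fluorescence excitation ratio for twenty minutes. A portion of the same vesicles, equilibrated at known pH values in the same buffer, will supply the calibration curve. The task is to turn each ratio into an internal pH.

Read the pH directly from the calibration curve. Trapping does matter when a result depends on pyranine's excited-state kinetics: inside POPC vesicles, its apparent proton-transfer rate can be about half the bulk value of 9 ns⁻¹. Such work requires removing external dye and measuring the trapped dye's own rate. This assay, however, uses steady-state ratios calibrated in the same vesicles and buffer, so the standards already include any effect of trapping. Convert each ratio to pH, plot it against time, and fit the leak as usual, with no excited-state rate correction.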